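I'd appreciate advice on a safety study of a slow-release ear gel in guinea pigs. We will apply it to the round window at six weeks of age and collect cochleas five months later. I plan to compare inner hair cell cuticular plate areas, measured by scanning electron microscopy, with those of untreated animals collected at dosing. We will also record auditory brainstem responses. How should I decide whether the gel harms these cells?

Cuticular plates can enlarge in animals that have received no treatment. In one colony of wild-type FVB/NJ mice, inner hair cell plates are bigger and knobbed by four months, and their area in surface views does not separate them from plates swollen by diap3 overexpression. Ordinary aging is one possible explanation, and mild disease linked to strain or housing is another. In guinea pigs, treat this as something to check for.

Your most important addition is a control group kept for the full five months. Take at least three cochleas per group and age, matching supplier, fixation, cochlear turn and tilt. Normal brainstem responses cannot vouch for the plates, since those mice seem to hear well.

On coded images, calculate the proportion of abnormal plates and, independently, of fused bundles. If controls of both ages rarely fail your plate criteria, surface scoring is sufficient. If young controls often fail, revisit your criteria and preparation and try again. If only older controls often fail, compare plate interiors in same-age treated and control ears by transmission electron microscopy, cutting radially at one location. That is slow and may not discriminate between them, so attribute harm to the gel only where something beyond plate size differs.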